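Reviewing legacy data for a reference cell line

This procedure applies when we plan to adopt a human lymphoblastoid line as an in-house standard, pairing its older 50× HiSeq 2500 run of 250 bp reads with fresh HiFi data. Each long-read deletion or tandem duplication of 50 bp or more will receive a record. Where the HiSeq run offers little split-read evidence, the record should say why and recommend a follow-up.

1. Select a few dozen unsupported variants and supported comparators, all over 4 kb from their neighbours. Separate deletions from duplications, because uninformative junctions explain more of the deletions.
2. Assemble the HiFi reads carrying each variant with SPOA, keeping 2 kb flanks.
3. Validate the consensus, since its errors make good reads appear faulty. Require exactly one structural variant, within 100 bp of the expected size, and one haplotype without calls against the consensus. At least three spanning reads must show under 0.1% error and no indel above 10 bp.
4. Align every 250 bp breakpoint window to the original and variant-bearing references. The fraction preferring the variant is the expected support. Missing split reads cannot reveal this value, as most unsupported duplications are distinguishable.
5. Map the HiSeq reads to the allele with BWA-MEM and tally error-free breakpoint crossings. These are usually what distinctive, unsupported junctions lack, whatever the overall depth.
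6. Record the follow-up. Expected support under 0.3 calls for longer reads. At 0.5 or more with few clean crossings, revisit the allele, then seek noisy, absent or mismapped reads. When both measures are high, examine the aligner and caller thresholds.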